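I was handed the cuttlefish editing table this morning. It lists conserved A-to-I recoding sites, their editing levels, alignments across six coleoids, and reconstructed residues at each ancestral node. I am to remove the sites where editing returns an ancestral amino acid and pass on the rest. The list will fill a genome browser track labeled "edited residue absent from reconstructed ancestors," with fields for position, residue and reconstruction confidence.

Does dropping the restorative sites cost me anything? It would if I were deciding whether editing is adaptive. An ancestral G shows only that G was once tolerated, which is expected whether editing repairs a mutation or supplies a useful second variant. For that question I would keep everything, bound the number of sites that must prefer G if editability has no value, and look for the implied substitutions. Labs get conflicting answers there, so I would also check different species sets and rules for calling ancestral editing.

But this track reports only whether a residue appears in the reconstructed ancestors. None of its fields concerns fitness. Ancestry is the very property being displayed, so the requested filter is right.

I'll translate each edited codon, compare it with the residues at the nodes leading to cuttlefish, and remove the matches. Where a node is ambiguous, I'll record that in the confidence field. After checking a few alignments by eye for strand and frame errors, I'll send the list on.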